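When does a difference in score mean what its label says? One brain scan for Parkinson's disease is resized to a template and scored from a fixed number of its brightest points. Resizing leaves small-headed people with an oversized target region, so only its bright core is sampled and they look healthier.

Similarly, disease genes seem unusually connected when compared with random genes. But they cluster in biological functions that have unusual connections anyway, and controls with matching functions usually narrow the gap. In both cases, something besides the advertised property moves the number.

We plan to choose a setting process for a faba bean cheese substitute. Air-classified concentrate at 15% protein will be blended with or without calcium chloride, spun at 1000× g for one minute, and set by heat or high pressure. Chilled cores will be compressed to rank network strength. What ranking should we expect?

These treatments may differ in how intact the specimens are, and a crushing test rewards intactness along with strength. Void content corresponds to head size or gene function, except that our own treatments create it.

Calcium can form a weak gel that keeps its bubbles during spinning. Heating coarsens them, while pressure shrinks them. Expect calcium to firm pressure-set gels at 20–30 mg per gram of protein, but to soften heat-set ones, probably through voids. We could therefore reject heating for network damage that isn't there. Unlike head size, voids have no correction formula, so gather separate evidence.

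1. Find the linear range of the set gels by strain sweep, then compare storage moduli at 1 rad/s.
2. Compress matching cores, and photograph cross-sections of all four treatments.
3. Where hardness and modulus both rise, report support for reinforcement.
4. Where hardness falls, modulus holds and voids grow, report suspected defects rather than a weaker network.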